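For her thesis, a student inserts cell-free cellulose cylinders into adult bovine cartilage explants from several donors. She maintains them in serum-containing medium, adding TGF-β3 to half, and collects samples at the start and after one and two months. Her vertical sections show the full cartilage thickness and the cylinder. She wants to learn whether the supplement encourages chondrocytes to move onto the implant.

Question 1. If control cylinders carry more cells, has the supplement failed?

It may not have. Prolonged culture erodes the articular surface, which appears to free chondrocytes. Controls could be better colonized because they are more damaged, while a protective supplement keeps cells in place despite any attraction.

Question 2. What should she record from each section?

Working blind, she should pair the implant cell count with a rating of the whole articular surface. The scale runs from smooth (0), through lamina splendens loss (1) and moderate superficial erosion (2), to complete surface loss (3). Starting samples reveal damage from preparation. Interior cells and outgrowth on cartilage are recorded separately.

Question 3. What would support real recruitment?

She would need more cells with equal or less erosion, although proliferation could contribute. She should summarize each explant once, plot both measures by treatment and month, and compare counts overall and within similar grades and times. Without overlapping grades, release and attraction stay entangled. That comparison lacks validation, and published experience is mixed, so she should check the erosion link in her own donors.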